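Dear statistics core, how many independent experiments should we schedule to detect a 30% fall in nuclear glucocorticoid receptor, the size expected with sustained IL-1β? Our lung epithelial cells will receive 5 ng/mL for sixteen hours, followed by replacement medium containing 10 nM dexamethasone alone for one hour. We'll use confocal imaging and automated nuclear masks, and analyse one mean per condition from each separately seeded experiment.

Dear colleagues, I would usually worry about cells being counted as replicates, but your single mean per experiment takes care of that.

My difficulty is with the input to the calculation, an effect size attached to a loosely described exposure. "Sustained" can mean a long treatment before a test, or one that continues through it. These can give very different results, because a response that builds slowly need not persist after withdrawal.

Your protocol withdraws IL-1β, whereas your 30% applies to keeping it on. After washout you should expect close to the full steroid-only signal. Any sample size I based on 30% would be far too small for whatever remains, and you might present the null result as a well-powered refutation.

The reduction needs overnight IL-1β together with IL-1β during the dexamethasone hour. Neither alone produces a clear change, although small effects aren't excluded and the mechanism is unknown. Please put 5 ng/mL cytokine into the challenge medium before we fix the number of experiments. Pilot all four combinations of cytokine present or absent in each phase, with matching medium changes, and send me the means from each independent run. I can then use their variability to size the comparison of continuous exposure, at about 70%, with steroid alone, at 100%.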